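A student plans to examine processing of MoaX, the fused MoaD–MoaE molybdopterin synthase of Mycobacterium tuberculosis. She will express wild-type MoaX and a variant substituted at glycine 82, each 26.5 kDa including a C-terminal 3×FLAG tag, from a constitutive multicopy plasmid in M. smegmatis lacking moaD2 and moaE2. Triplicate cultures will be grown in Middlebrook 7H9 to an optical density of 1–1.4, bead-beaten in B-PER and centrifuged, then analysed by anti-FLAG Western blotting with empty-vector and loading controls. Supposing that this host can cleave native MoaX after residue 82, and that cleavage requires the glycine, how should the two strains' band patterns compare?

The wild-type strain should show a FLAG-reactive band at roughly 18 kDa, with some 26.5 kDa precursor if processing is incomplete. The glycine 82 variant should show the full-length 26.5 kDa band without that fragment. Neither band should appear in the empty-vector control.

Cleavage after residue 82 releases the N-terminal MoaD portion, which is roughly 9 kDa at about 110 Da per residue. This piece has no tag and is invisible on the blot. The remaining MoaE portion retains the C-terminal FLAG and gives the smaller band. The variant cannot be cut, so its tag stays on the intact fusion.

Could the tag distort the protein enough to change this pattern? It would have to prevent cleavage or destabilise the protein, but 3×FLAG is a hydrophilic peptide of about 3 kDa, separated from the cleavage site by the whole MoaE domain, so either effect is unlikely. Both constructs carry it, and the blot does not require synthase activity. The smaller band's presence in wild type and absence in the variant would therefore reflect glycine-dependent processing.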